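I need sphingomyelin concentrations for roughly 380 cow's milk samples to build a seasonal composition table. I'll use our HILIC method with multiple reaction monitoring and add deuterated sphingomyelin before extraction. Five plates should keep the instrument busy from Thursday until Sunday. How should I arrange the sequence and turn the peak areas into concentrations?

I can't count on Thursday's slope lasting until Sunday. Sphingolipid slopes can drift in long HILIC batches despite deuterated standards, so I need to check for that in milk. An outdated curve would scale my answers by roughly the current slope over the old one.

I'll put a curve on every plate, evenly spaced through the run, and spread six pooled milk controls across each. If slopes and control area ratios both stay within replicate scatter, one curve will do. If they travel together, I'll read each sample from the curve injected nearest to it.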